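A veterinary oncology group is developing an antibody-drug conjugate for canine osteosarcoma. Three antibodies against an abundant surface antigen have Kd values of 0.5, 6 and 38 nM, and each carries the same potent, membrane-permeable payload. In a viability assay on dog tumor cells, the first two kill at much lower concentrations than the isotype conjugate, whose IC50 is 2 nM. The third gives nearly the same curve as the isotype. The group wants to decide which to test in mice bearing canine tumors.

**Question 1. What does the third curve say about that conjugate's prospects?**

It says very little. Potent conjugates kill cultured cells through pinocytosis or free payload, sometimes before a moderate binder can engage its target. Estimate occupancy as C/(C + Kd), using the isotype's IC50 for C. Ignoring avidity, the third antibody reaches 2/40, or 5%, while the tightest reaches 80%. Even a lenient requirement to beat isotype would reject the third. Yet it could be the best in animals, where tight binders tend to be trapped near vessels and cleared faster through their target.

**Question 2. What should determine entry into the mouse work?**

Advance every conjugate of good quality whose antibody internalizes and which still binds cells specifically after conjugation. Titrate binding well above Kd, here to several hundred nanomolar or more. Use viability assays, with isotype and antigen-negative controls, to describe payload sensitivity and background killing. If places are scarce, keep a range of affinities and epitopes.

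**Question 3. How should the group pick the winner?**

Give equimolar doses at matched drug loading, including the isotype conjugate to establish target dependence. High doses can make all candidates look alike, so step down about threefold until they separate, and follow regrowth for six to seven weeks.

To check the explanation, stain tumors for the administered IgG at 24 to 72 hours, using a reagent matched to its species. Measure circulating antibody for at least three weeks, since exposure may look identical in the first.

Choose on durable control at low doses and on tolerability, which will need separate assessment in dogs. Evidence for the moderate binder's advantage is narrow, and it may not extend to sparse antigens, blood cancers or payloads without bystander activity. The reduced-dose groups will show whether it holds here.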